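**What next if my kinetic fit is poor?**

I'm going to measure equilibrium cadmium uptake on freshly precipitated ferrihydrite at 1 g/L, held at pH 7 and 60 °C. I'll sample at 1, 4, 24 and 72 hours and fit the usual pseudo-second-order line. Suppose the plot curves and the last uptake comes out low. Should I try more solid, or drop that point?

**Best answer**

Your equation presumes a permanent surface, but your solid is metastable. As such materials recrystallise, they can expel what they had adsorbed, and a model of steadily growing uptake cannot describe that.

Warm ferrihydrite ages towards goethite and hematite, usually losing surface area. The low point could be your most informative one, and deleting it would inflate the equilibrium estimate.

Copper on ZIF-8 can similarly slip 20–25% from its early uptake despite excess sorbent, probably through weak binding and collapse. Evidence across labs is mixed, and for your system it only justifies a check.

Keep the dose, run triplicates, add intermediate times, and continue daily until several readings agree. Plot dissolved cadmium directly, and compare early and late solids by diffraction. If cadmium climbs beyond the scatter, discard the fit and report the plateau, attributing it to whichever phase remains.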